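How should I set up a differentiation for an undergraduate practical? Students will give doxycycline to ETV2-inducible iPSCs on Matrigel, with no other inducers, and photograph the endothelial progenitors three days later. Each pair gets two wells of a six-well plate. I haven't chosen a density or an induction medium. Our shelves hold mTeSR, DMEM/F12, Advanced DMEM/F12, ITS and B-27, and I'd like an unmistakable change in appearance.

Best answer: You have several bottles that look like richer or poorer versions of one thing. When the aim is to make cells abandon their identity, those differences can decide the result, because an ingredient that helps cultures thrive may also work against the switch.

For ETV2 induction, insulin is such an ingredient, and everything on your list except plain DMEM/F12 normally contains it. It isn't the entire story, and you couldn't guess the order from the labels: mTeSR converts most cells, whereas Advanced DMEM/F12 converts only about a third. With the latter, your class would photograph mixed cultures and decide that ETV2 is a feeble inducer.

Use the plain DMEM/F12, without supplements. The day before class, seed about 2 million single cells per well in mTeSR with 10 µM Y-27632. Have students confirm near confluence, rinse, and add the plain medium with 1 µg/mL doxycycline, then replace it daily. Tell them to expect some cell loss, which is why they start so densely. By 72 hours, over 95% should be CD31+CD144+, with cobblestones across the well and few colony-like clumps.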